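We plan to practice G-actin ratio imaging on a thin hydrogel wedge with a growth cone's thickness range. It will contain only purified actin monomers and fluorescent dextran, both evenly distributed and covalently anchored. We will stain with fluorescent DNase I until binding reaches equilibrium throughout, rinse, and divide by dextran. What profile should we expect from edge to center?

Slow penetration into the thick part is the obvious concern, but staining to equilibrium settles that.

Reading all fluorescence as one substance can overstate it, much as loose polymer particles trapped in cellulose inflate infrared estimates of attached polymer. That requires a second contributor, however. In growth cones, filament pointed ends and mitochondria bind DNase I, leaving a mainly central residue that probably masks some peripheral enrichment and is measured by extracting sister cells alive.

Your gel has no mitochondria, and its anchored monomers cannot assemble into filaments, so you need no extraction control. Expect both channels to brighten with thickness while their ratio stays flat. Subtract background, mask pixels with negligible dextran, and divide as planned.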